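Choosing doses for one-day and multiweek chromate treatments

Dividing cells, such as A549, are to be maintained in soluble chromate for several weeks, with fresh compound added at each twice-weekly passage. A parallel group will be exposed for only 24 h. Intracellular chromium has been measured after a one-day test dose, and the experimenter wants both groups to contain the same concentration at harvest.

The usual first move is to assume continued accumulation and raise the acute dose. However, passaged A549 cells can level off near a third of their first-day burden despite redosing and slower growth, so matching may require a lower dose.

Measure the chronic burden first, sampling weekly for two weeks to confirm a plateau. Using background-corrected values, calculate acute test dose × chronic burden / acute test burden. Bracket that dose at the chronic harvest density and interpolate. The one-third figure has limited support from one cell line, so verify your match in sister cultures.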